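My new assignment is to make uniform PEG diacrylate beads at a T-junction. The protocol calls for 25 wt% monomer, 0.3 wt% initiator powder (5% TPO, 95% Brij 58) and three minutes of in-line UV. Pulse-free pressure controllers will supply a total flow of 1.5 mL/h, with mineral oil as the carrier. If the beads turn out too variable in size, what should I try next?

Pump pulsation is everyone's first suspect, but these controllers remove it.

What stands out to me is a heavy dose paired with a short reaction. Conditions chosen for speed can overshoot those that give the best product, as unwanted effects accumulate. In one DNA amplification assay, densely spaced dye sites light up fastest, yet sparse ones ultimately shine more, probably because crowding quenches the dye.

My heavy dose is a powder consisting largely of surfactant. In coaxial production of N-acryloyl glycine beads, a third of this loading wrecks uniformity, probably through jetting at reduced interfacial tension. For my junction and monomer that is only a suspicion, but if it holds, adding initiator to firm up the beads would make matters worse.

So I would cut the powder and let concentration and time secure the cure. The other monomer, at 25 wt%, cures with just 0.001 wt% in about 20 minutes. I would screen mine downward in tenfold steps by photorheology and take the lowest loading that gels dependably. Then I would illuminate 0.5 mL of tubing for a 20-minute passage, or more if needed to reach ten times the film gel time. Comparing 100 beads from each recipe at identical flows should show a tighter distribution with less powder if my suspicion is right.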